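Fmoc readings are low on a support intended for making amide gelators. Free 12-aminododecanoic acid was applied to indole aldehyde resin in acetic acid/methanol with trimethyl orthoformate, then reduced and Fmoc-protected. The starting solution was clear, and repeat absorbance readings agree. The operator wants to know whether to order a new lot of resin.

Blaming the resin, or the acidic solvent, would overlook the likeliest cause, which is the dehydrating agent. Excess amino acid loads successfully in 3:2 acetic acid/methanol, but orthoformate delivers only around a third of what 3 Å molecular sieves allow.

**Remedy.** Start again with unused resin from the same lot, omitting orthoformate.

1. Place 150 mg resin (about 0.12 mmol) and a full 5 g of sieve pellets in 5 mL anhydrous methanol.
2. Introduce 20 equivalents of amino acid dissolved in 7.5 mL glacial acetic acid. Agitate for 18 hours at 37 °C.
3. Separate the suspension from the pellets, flushing out caught resin with its own supernatant.
4. Stir with NaBH3CN (30 equivalents in 2.5 mL anhydrous methanol) for 18 hours at ambient temperature. Keep the vessel vented in a hood against hydrogen and HCN, and collect liquids as cyanide waste.
5. Wash out all dust with methanol, dry, and repeat the Fmoc protection and assay.

**Confirmation.** Compare the new loading with the original before replacing any stock. The expected gain rests on sparse evidence and may depend on chain length. Orthoformate might consume amine or turn aldehyde into acetal, but neither explanation is established.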